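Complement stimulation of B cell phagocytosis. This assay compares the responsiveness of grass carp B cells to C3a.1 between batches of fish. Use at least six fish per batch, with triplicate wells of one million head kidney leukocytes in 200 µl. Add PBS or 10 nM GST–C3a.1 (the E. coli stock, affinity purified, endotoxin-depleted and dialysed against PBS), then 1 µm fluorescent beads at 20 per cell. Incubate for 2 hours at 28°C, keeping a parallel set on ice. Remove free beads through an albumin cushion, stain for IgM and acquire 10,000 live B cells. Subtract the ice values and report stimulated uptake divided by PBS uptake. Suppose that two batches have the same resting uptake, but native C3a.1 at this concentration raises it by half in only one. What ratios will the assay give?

Your readout is bead fluorescence associated with live IgM-positive cells. Surface-bound beads could mimic uptake, but the cushion removes loose ones and the ice subtraction accounts for most adherence, so the remainder should mainly reflect ingestion.

Because PBS lacks GST, any effect of the tag would be credited to C3a.1, and would show as a raised ratio even in unresponsive fish. However, 10 nM fusion is only about 0.35 µg/ml, GST has no expected stimulatory action on B cells at that level, and you have depleted endotoxin and matched the buffer. It would need to raise uptake by tens of percent to mimic your response, which is unlikely. A matched GST-only well would confirm this cheaply.

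The tag could also hinder the peptide, but C3a activates its receptor through its C-terminus, which an N-terminal GST leaves free. Some loss of potency is possible, though abolition is unlikely.

You should therefore get about 1.5 in the responsive batch, perhaps slightly less if the fusion is weaker than native peptide, and about 1.0 in the other. With equal resting uptake, that difference fairly reflects their responsiveness.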